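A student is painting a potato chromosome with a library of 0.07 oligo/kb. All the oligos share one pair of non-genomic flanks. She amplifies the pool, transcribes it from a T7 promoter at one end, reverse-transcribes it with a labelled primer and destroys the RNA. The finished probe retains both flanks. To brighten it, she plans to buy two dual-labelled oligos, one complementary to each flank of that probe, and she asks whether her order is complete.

**1. When would two secondary oligos leave sites empty?**

This happens with double-stranded PCR probes. Both strands hybridize and display four different flanks, so both flank sequences and both reverse complements are needed.

**2. How many kinds of site does her probe display?**

It displays two. Reverse transcription followed by RNA removal leaves single-stranded DNA of one orientation, with one shared flank pair.

**3. What should she order?**

She should buy the two she planned and hybridize them with the probe. They cover both flanks, allowing up to five dyes per strand.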